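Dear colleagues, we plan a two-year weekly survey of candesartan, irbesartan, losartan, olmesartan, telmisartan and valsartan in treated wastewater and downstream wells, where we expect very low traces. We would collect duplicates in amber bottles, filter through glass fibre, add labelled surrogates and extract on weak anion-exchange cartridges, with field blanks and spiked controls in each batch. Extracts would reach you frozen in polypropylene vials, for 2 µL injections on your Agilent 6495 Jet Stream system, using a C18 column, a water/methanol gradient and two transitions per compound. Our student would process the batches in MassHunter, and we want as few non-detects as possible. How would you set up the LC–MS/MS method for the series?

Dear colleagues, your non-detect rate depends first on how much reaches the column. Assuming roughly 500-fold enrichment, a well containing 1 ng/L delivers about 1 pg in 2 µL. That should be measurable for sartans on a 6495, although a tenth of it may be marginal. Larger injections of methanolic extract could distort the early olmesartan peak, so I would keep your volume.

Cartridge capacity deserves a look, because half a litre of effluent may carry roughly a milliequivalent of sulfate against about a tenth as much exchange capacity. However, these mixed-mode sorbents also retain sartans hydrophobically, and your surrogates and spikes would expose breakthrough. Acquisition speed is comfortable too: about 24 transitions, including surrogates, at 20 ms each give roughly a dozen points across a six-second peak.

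With so little on the column, what decides how much becomes a measurable ion? The mobile-phase additive is still open. Sartans protonate well, which suggests formic acid, but an acidic eluent does not guarantee the best electrospray yield. Dilute ammonium fluoride can improve response even in positive mode, possibly through proton transfer from ammonium and fewer sodium adducts. The effect depends on compound and source, so it needs measuring. Any signal forgone would mean two years of avoidable non-detects in the wells, which surrogates cannot rescue.

I would start with 1 mM ammonium fluoride in your C18 water/methanol gradient, monitoring two transitions from each [M+H]+ ion. Before fixing the method, I would compare it with 0.1% formic acid using replicate 5 ng/mL injections, with thorough flushing between additives and wide windows for shifted retention. The final choice should rest on which gives the weaker transition a signal-to-noise ratio of 10 at the lowest concentration in spiked well extract.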